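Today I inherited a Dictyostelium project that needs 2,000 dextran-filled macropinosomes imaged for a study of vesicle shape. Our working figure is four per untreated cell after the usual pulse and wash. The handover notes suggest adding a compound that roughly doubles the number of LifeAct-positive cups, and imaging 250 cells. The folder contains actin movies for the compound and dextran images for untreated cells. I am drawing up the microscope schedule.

I should schedule 2,000/4 = 500 cells until I have counted filled vesicles with the compound. Twice as many cups could simply mean that each lasts twice as long, in which case 250 cells would deliver half my target. Gadolinium in intact Hydra is a warning here, because it enriches cups without detectably adding dextran-filled vesicles. My amoebae may well increase both, but actin alone cannot tell me. I will pulse treated and untreated cells side by side in independent cultures, wash, and shorten the schedule only if retained vesicles increase.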